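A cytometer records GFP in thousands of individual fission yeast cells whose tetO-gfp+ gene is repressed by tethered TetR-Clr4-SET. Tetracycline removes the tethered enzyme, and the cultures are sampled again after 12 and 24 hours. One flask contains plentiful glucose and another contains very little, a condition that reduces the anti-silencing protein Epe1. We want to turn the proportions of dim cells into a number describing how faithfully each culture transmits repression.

Suppose a fraction w(s) of cells starts in chromatin state s, and their descendants read as off after n doublings with probability p(s,n). Assuming equal growth among states, the off fraction is

F(n) = Σ w(s) p(s,n).

Inheritance concerns p, but the measurement also depends on w. Normalizing gives

R(n) = F(n)/F(0) = Σ [w(s)/F(0)] p(s,n).

The starting mixture remains in the expression. Weakly and firmly repressed cells can share a gate yet recover differently, so differences in R isolate inheritance only when starting states are comparable. A small F(0) also magnifies noise.

Here comparability is doubtful. Low glucose and git3Δ increase native boundary spreading, yet weaken this reporter's initial silencing, whereas epe1Δ leaves it intact. The evidence is thin and the cause unknown, which makes your own baseline essential.

The procedure follows. Fix the gate at the GFP-negative 99th percentile, and compare complete untreated distributions with silenced wild-type and unsilenced controls. If baselines match, compare R at equal n, since slowly dividing cells look more persistent by the clock. If they differ, report impaired initial silencing and leave inheritance undetermined.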